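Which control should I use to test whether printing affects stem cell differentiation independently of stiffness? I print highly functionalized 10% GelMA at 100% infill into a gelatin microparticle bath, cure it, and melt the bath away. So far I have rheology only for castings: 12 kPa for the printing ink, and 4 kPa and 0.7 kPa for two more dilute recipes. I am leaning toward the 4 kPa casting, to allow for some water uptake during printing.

Your 0.7 kPa recipe is the better starting candidate. GelMA printed in this kind of bath can be more than ten times softer than its casting, probably because bath particles become incorporated and leave pores when they melt. Full infill describes only the toolpath. Your threefold allowance could leave the control about six times stiffer than the print, so you might credit printing with an effect of stiffness.

1. Divide the ink's cast G′ by 15–20. That gives 0.6–0.8 kPa as an order-of-magnitude estimate, and the prints may be softer still.
2. After removing the bath, measure prints alongside same-ink castings and your candidate controls. Use matched conditions, such as 8 mm punches between sandpaper-faced parallel plates at 37 °C, 1% strain and 0.1 rad/s.
3. Repeat over about three independent print batches, logging extrusion pressure. Tight cast replicates will understate the variation among prints.
4. Soak samples for a day at 37 °C in your culture medium, then divide wet mass by freeze-dried mass. Phosphate-buffered saline can exaggerate swelling. About twice the same-ink cast ratio is consistent with severe softening, but do not calculate modulus by concentration-squared scaling, which would suggest only a fourfold loss.
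5. Choose the control from the measured print modulus, and recheck whenever the supplier, lot or bath changes.
6. Measure both groups again during culture. Cells may barely alter the starting modulus, yet vigorous growth can soften a construct within a week.

The planning factor has narrow support, from thin, pneumatically printed slabs of one formulation, and dilution or reduced curing may contribute alongside pores. Your own ratio takes precedence. Finally, describe the control as matched in bulk G′, since the stiffness cells feel locally may still differ.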